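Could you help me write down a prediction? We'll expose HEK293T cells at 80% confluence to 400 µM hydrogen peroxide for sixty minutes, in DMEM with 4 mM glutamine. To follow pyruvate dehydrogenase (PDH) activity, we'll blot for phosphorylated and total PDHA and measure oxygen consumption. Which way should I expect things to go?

A change in PDHA abundance is what people usually fear, and your total-protein blot takes care of that.

The weaker link is judging a whole process from signs that fall short of it. These can look healthy while a stricter requirement goes unmet. Cells can take up little ethidium molecules, for example, and seem to have opened a large membrane pore, although a larger dye can't enter. Your two readouts are similarly easy to satisfy, and could announce an activation that never occurred.

I'd predict less inhibitory phosphorylation, perhaps more respiration from glutamine, and nevertheless lower PDH activity. Three cysteines on the DLAT subunit can be reversibly oxidised, which outweighs the dephosphorylation.

This hasn't held in every lab, so test the prediction. Measure activity per unit protein in mitochondria isolated with phosphatase inhibitors, avoiding DTT or other reductants that might reverse the effect. Also add glutaminase-inhibited wells, where peroxide should lower oxygen consumption if this explanation applies.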